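Why do we distrust a lone fusion? In Toxoplasma, a kinase fitted with a fluorescent protein and a destruction tag can support gliding poorly from the outset, probably because of the bulk. Destroying it then lowers gliding no further, and it seems dispensable for movement. A label can remove the effect you came to measure.

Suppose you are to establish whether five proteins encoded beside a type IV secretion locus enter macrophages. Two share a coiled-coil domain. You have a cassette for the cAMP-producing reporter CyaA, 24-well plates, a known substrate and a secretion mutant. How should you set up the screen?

Here too the readout depends on a modified protein, which may have lost contacts that it needs. If CyaA already prevents delivery, disabling secretion changes nothing, just like destroying the kinase, and you miss a substrate. CyaA can't be swapped for a tiny epitope in this assay, so vary its position. Despite the typical C-terminal signal, some substrates need C-terminal CyaA for efficient delivery, and a shared domain is no guide.

1. Clone all five in both orientations, keeping promoter and backbone constant.
2. Confirm expression, then test wild type and mutant beside uninfected, reporter-only and known-substrate controls.
3. Accept either orientation if it reproducibly exceeds background and drops in the mutant.
4. Log a single-orientation negative as "inconclusive", even if well expressed.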